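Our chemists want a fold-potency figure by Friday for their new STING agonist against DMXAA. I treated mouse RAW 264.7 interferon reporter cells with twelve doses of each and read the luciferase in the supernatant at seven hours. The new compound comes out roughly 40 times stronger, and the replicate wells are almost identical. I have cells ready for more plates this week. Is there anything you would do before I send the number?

Yes, find out whether it survives a later reading. Supernatant luciferase piles up, and whichever agonist is slower can keep gaining potency, greatly widening or shrinking your gap. Run full curves side by side at 7 and 24 hours, allowing for a 100-fold drop in EC50, and compare the log potency ratios across independent repeats. Check which compound starts first with an early phospho-STING time course at each one's seven-hour EC80. If the ratios disagree, send both with their times. Until then, call it "40-fold at seven hours, possibly very different later."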